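How much does a sample remember? I read that a probiotic E. coli killed by serum after growth in rich broth can multiply in it after growth in minimal medium. Nobody knows why, but broth alone can make it look too safe.

Rat visceral fat remembers too. Angiotensin II lowers its lipoprotein lipase mRNA in culture, unless the donor was fasted, which probably depletes a signalling protein. Both assays are standardised, yet report on what came before them.

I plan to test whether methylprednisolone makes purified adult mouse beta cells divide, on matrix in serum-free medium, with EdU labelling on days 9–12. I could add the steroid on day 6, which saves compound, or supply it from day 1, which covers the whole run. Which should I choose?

The options give the cells different pasts, and living material can carry its past into a test. Six untreated days would be my broth or my fast, and might make an active steroid look useless.

Adult rat beta cells cultured this way can lose their glucocorticoid response by day 6 while staying viable, for unknown reasons. Dosing begun by day 3 works, and keeps recruiting cells for two weeks. For mice that is only a suspicion, so I'll pilot day 1 and day 6 starts with equal exposure and labelling times and age-matched vehicle wells. Meanwhile I choose day 1, renewing every three days through day 12.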